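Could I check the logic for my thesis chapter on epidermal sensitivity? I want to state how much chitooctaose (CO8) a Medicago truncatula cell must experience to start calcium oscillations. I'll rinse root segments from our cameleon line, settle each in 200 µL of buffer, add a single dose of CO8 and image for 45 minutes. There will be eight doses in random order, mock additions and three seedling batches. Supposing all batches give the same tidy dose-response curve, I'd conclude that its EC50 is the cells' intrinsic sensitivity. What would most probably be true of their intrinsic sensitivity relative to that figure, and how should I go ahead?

The usual reading is that a reproducible curve measures the cells' sensitivity. That requires the concentration at the membrane to match what was added, so I need to ask whether it could differ in the same way in every batch.

Randomised doses deal with drift, mocks deal with touch responses, and three batches address biological variation. Diffusion to an exposed epidermis should be quick relative to 45 minutes. None of this tells me whether CO8 persists in a 200 µL drop containing living tissue.

At 10 nM, that drop holds only two picomoles. Roots make chitinases, both secreted and associated with the wall, and CO8 is a good substrate. Rinsing removes enzyme already in solution, but leaves bound enzyme and allows secretion to resume during settling, perhaps encouraged by cutting. The ligand must cross that very wall to reach its receptors, and binding there could remove more. Since oscillations usually take minutes to begin, there is time for exposure to fall. Similar segments would remove similar amounts, producing a tidy curve shifted towards higher doses.

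Could the bias run the other way? Cleavage yields shorter oligomers such as CO4, which also trigger oscillations in Medicago. That blurs which molecule is acting, but one CO8 yields at most two CO4, so the products would need to be considerably more potent to outweigh continuing breakdown. Net loss of stimulus seems more likely.

I therefore expect the cells to be more sensitive than the figure suggests, with a true EC50 below the measured one. I'm moderately confident of the direction and cannot give the factor. I would run the series under continuous perfusion with fresh CO8, increasing flow until the curve stops shifting, and compare it with the static drop. Report the result as an apparent EC50 for applied CO8, since even perfusion cannot exclude loss within the wall.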